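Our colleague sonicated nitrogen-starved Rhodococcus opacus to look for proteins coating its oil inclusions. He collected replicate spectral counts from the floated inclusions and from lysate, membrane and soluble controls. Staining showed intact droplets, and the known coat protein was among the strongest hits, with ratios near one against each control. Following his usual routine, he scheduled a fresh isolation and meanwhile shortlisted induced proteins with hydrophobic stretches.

Those ratios do not justify repeating the isolation. Genuine coat proteins can be wholly unenriched in workable crude material, and his intact droplets and plentiful marker support proceeding. He should not turn its ratio into a cutoff either.

The shortlist needs rebuilding around abundance, which qualifies a protein regardless of induction or hydrophobicity. He should divide counts by length, convert them to sample proportions, average replicates and test the leading reproducible hits after excluding plain contaminants. This advice extrapolates from slight algal evidence, so he should verify each fusion with a lipid dye.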